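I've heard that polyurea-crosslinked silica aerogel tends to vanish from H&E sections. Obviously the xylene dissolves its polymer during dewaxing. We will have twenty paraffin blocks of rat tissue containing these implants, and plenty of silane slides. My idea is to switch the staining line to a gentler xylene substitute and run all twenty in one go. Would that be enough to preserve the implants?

Don't commit the blocks on that basis. The aerogel survives paraffin processing and can be sectioned with the tissue. It disappears early in staining because it adheres poorly to silane slides, and the same is true of poly-L-lysine and Superfrost. Your shortcut leaves that weak attachment in place. What keeps it on through staining and coverslipping is egg albumin-coated glass.

Get some albumin slides and keep your normal staining line. Select one block whose cut face shows the implant, and collect several 5 µm sections alternately on silane and albumin. Dry them together and confirm that the aerogel is there before dewaxing. If it has already gone, work on cutting or transfer. Then stain both sets in one rack and look again after coverslipping.

Retention on both means your silane slides suffice, while loss from both means albumin alone won't do in your setup. With the expected result, retention only on albumin, mount all twenty blocks that way. Don't interpret any empty site as degradation on its own, and recut it onto albumin before scoring.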